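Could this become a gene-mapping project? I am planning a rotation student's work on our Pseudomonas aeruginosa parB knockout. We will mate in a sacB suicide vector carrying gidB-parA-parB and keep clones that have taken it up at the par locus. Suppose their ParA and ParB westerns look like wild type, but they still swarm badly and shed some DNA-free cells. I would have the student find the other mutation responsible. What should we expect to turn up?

Finish the allelic exchange before assigning anyone a mapping project. There may be no other mutation to find.

In a P. aeruginosa parB null, a native-site integrant can make normal-looking amounts of both proteins while segregation, swimming and swarming stay defective. Restoring the locus corrects those defects. The integrant's failure is an unquantified observation involving one construct and allele, so yours could rescue partly or fully. Nobody knows the cause. A slight ParA-to-ParB imbalance is one possibility, and disturbance of nearby genes or the replication origin is another.

Here is what I would give the student:

1. Plate the integrant on sucrose to select the second crossover. You already have sacB, so this costs little.

2. Screen by PCR and sequence the region. Excision can leave either allele, and you need the wild-type one with no vector or cassette.

3. Grow wild type, knockout, integrant and revertant in the same medium to the same phase, since both affect anucleate frequency.

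4. Score growth, swimming, swarming and ParB foci separately, and blot for both proteins. Expect a verified revertant to be normal in all of them.

5. Count anucleate cells among at least 1,000 mutant cells and about 5,000 revertant cells. A null can give around 2% during exponential growth in rich medium. If you see none among N cells, report a 95% upper bound of about 3/N.

6. If you want to keep using the construct, put it into wild type as well as the mutant. Compare a few independent clones with their parents by motility and anucleate counts, and redesign it if it harms wild type.

Reversion also repairs polar effects, so a claim about the ParB protein itself still needs ordinary complementation, preferably at near-native levels.

If the verified revertant is normal, drop the mapping project. If it remains defective, start the search.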